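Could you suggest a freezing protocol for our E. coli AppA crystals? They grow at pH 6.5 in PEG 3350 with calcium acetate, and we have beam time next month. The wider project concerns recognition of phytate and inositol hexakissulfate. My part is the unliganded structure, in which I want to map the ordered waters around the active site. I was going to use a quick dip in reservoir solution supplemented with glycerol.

Your quick dip suits this job. The pH becomes a concern when you want inositol hexakissulfate in the crystal, because it inhibits AppA far more strongly in pH 3.0 glycine than in pH 5.5 acetate, and an acidic soak delivers that complex where routine soaking does not. You are after the free enzyme, so inhibitor affinity cannot affect your result.

Make up the reservoir components at their normal final concentrations with about 20% glycerol. Freeze a loop of that solution alone to confirm that it forms a clear glass, and increase the glycerol if you see ice. Use clean tools and solutions free of phosphate and sulfate, since those ions can occupy the site.

Sweep each crystal through for a few seconds, plunge it into liquid nitrogen, and screen several for the best resolution. Before placing waters, inspect the active-site difference density for bound components of the solution.

Go ahead and cryoprotect at pH 6.5.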